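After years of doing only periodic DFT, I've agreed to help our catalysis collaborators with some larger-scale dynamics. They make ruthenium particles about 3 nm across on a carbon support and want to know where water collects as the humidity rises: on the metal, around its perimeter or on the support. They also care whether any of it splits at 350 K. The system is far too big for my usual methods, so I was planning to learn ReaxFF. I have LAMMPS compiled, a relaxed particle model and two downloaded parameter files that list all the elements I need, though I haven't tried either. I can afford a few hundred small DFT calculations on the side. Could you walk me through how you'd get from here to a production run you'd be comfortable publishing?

I'd test the parameter files first, and treat where water collects and whether it splits as separate calculations. Listing the right elements doesn't mean a file was trained on Ru/water or Ru/carbon interactions, so read the original papers, and don't merge the files.

Spend about 150 DFT calculations, with dispersion corrections, on water and small water clusters at terraces, edges, the perimeter and the support, plus dissociation paths and Ru/carbon binding. Look for correct site rankings, adsorption energies within about 0.1 eV and barriers within 0.2 eV. Check liquid density too. Ask your collaborators about Ru oxidation and oxygen groups on the carbon, since either could decide where water goes.

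Also sum the charges on the Ru, carbon and water separately in a 100 ps pilot. The usual charge schemes, EEM and QEq, let charge move over any distance, which can leave metal and water oppositely charged and exaggerate wetting. The size of the error depends on the system, so compare charge per water with your DFT. If it's much larger, distrust where the water collects. ACKS2 penalizes long-range transfer, but needs parameters fitted for it.

If a file passes, use real units, charge equilibration every step at 1e-6 tolerance, a 0.25 fs timestep and 25 to 100 fs thermostat damping. Check energy conservation in a short NVE run, warm to 350 K and equilibrate for at least 200 ps. Then run three independent trajectories of 1 to 2 ns at each of about five water loadings. Start with water in different places, because diffusion may be too slow to erase your initial choice.

To connect loading to humidity, use grand canonical Monte Carlo with rigid water and nonreactive interactions fitted to your DFT, referenced to that water model's own saturation pressure. Its configurations also make good ReaxFF starting points.

For splitting, rely on DFT barriers at representative sites, including paths assisted by a second water. At 350 K, a 0.7 eV barrier means roughly a millisecond's wait per site, so seeing nothing in MD proves little.

If both files fail, Monte Carlo plus DFT can still answer both questions. If you need reactive dynamics, I'd fine-tune a pretrained machine-learned potential such as MACE before attempting a ReaxFF refit. Either way, publish coverage by region with uncertainties, alongside validation against DFT structures excluded from any fitting.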